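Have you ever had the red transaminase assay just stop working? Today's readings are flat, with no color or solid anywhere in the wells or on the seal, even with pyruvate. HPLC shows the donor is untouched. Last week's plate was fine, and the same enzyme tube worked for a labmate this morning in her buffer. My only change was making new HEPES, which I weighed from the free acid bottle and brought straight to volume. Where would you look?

I'd check the pH of the new HEPES. The free acid dissolved straight to volume comes out at roughly pH 5 to 5.5, whereas most amine transaminases work best around pH 7.5 to 9. At that low pH, very little donor is in its reactive, unprotonated form, and the enzyme may also lose PLP or unfold. That fits your untouched donor, and your labmate's result clears the enzyme stock.

1. Measure the buffer's pH. Even a strip will show an error this large.
2. Remake it at last week's pH, or 7.5 if unsure. For 100 mL of 100 mM, dissolve 2.38 g of free acid in 80 mL of water, titrate with 1 M NaOH (expect about 5 mL), then bring to volume. You can also titrate the existing batch if slight dilution doesn't matter.
3. Replace any enzyme dilutions made in the acidic buffer, since they may not recover, and remake or adjust any donor, pyruvate and PLP stocks prepared in it.
4. Check the complete mix before adding enzyme. The donor hydrochloride can lower the pH slightly, and pyruvic acid will lower it much more if you use that instead of sodium pyruvate.
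5. Before committing a whole plate, run pyruvate controls in the unadjusted buffer, the corrected buffer and your labmate's buffer, each with a no-enzyme blank. Color in only the last two confirms the diagnosis.

If only her buffer works, ask whether it contains PLP, and make sure your reaction has 0.1 to 1 mM from a fresh stock kept dark. If none works, swap in her PLP, pyruvate and donor one at a time. Borrowing her working solutions should get you running in the meantime.

Treat today's negatives as untested and repeat them with fresh enzyme. It's also worth writing the NaOH step into the recipe, because neither HEPES free acid nor its sodium salt gives the right pH alone.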